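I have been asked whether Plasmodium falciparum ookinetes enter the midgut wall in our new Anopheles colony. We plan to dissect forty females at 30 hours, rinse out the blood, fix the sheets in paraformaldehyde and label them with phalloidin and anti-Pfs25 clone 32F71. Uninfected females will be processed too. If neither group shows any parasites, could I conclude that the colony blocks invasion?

I would be inferring absence from one probe's failure to bind treated material. But binding needs an accessible site of the right shape, and losing that site looks exactly like losing the target. Protein purifiers meet this when a soluble, tagged protein slips past the nickel resin meant to catch it, possibly because its tag is concealed.

My antibody is the resin, and its epitope is the tag. If fixation spoils that epitope, I could declare a fully susceptible colony resistant.

So I could conclude nothing about invasion. Clone 32F71 apparently does not detect paraformaldehyde-fixed ookinetes, probably because the epitope's conformation changes, and my uninfected females test only for false positives. I will collect blood-filled guts at 28–32 hours, cut complete, oriented series of 2 µm sections and stain with Giemsa, following each parasite across sections and scoring whether it has entered the epithelium. I will also hold some females until day 10, when plentiful oocysts would show that invasion had occurred.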